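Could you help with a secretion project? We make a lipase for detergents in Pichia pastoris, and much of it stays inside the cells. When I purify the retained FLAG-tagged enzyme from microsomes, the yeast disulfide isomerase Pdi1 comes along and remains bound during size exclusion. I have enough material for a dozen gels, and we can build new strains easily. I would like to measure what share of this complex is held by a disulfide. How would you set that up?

The standard procedure is to cap thiols with N-ethylmaleimide (NEM) and read a nonreducing gel, but with an isomerase this can miss most of the linkage. The first cysteine of an active site bonds to the partner, and the second, resolving cysteine can undo that bond. It apparently hides from NEM in the folded complex and attacks during unfolding, even with NEM present. Longer or stronger blocking can simply reproduce the same low answer.

1. Measure the Pdi1-to-lipase molar ratio in your size exclusion peak on a reducing gel. This benchmark does not depend on the bond surviving SDS.
2. Give the complex 20 mM NEM for 10 minutes at room temperature, add nonreducing SDS buffer and heat at 95°C for 5 minutes. Load an equal reduced sample and calculate 1 − (nonreduced lipase monomer intensity ÷ reduced lipase monomer intensity). Suspect bond loss if this is far below the associated fraction.
3. Make the crucial control by replacing the resolving cysteine with alanine. Purify that complex and process it beside wild type. A big increase implicates this residue. If lipase folding suffers, co-express another isomerase that does not co-purify.
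4. Do this for each active site individually, accepting only a complex that migrates like wild type. The wrong site can capture a non-native species.
5. Mutate the lipase cysteine you suspect of forming the link. Stable lipase that no longer brings Pdi1 along suggests that association needs the disulfide.
6. Present the wild-type figure as a lower limit, with the molar ratio and mutant figure. The mutant may preserve normally fleeting bonds, so it cannot give exact wild-type occupancy.

While the strains are being built, try acid quenching before denaturing alkylation, or add SDS buffer containing 50 mM NEM and heat immediately. Neither is known to be quantitative, so a low result will not prove noncovalent binding.

The evidence for this behavior is narrow, and burial has not been shown structurally. Let your own controls decide whether it applies, and do not borrow a correction factor.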